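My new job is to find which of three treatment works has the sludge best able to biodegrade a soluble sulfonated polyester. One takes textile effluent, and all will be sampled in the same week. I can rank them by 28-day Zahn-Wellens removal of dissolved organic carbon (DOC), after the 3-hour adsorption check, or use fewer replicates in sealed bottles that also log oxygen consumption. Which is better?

More replicates appeal to me, but I would be equating disappearance with one activity. Whatever else removes the material gets counted, and blanks need not reveal it. I remember that yeast complex I preparations can contain another enzyme that consumes the same substrate, making inactive mutants look active.

My second consumer could be the sludge surface. Polyester fragments probably sorb as they appear, and I can't assume that three sludges bind them equally. The evidence is slim, but I could end up choosing the stickiest sludge as the best degrader.

So I'll take the sealed bottles, since passing at 3 hours says nothing about later sorption. Each washed sludge goes in at 350 mg/L solids with 100 mg/L polymer carbon, a CO₂ trap, and its own blanks and controls. I'll leave headspace oxygen for the polymer's full demand plus about 1.3 mg per mg solids. I'll measure DOC in those same bottles, but rank the works by blank-corrected oxygen uptake.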